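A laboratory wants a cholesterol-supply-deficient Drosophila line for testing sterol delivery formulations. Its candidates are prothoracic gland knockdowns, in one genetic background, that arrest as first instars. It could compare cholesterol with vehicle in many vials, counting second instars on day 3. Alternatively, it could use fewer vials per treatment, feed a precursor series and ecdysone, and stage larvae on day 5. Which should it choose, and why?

Model answer: Background differences might seem the main threat, but these lines share a background.

The first design accepts early progress as evidence of restored function. Partly working systems often get that far before their shortfall shows. Bacteria with damaging edits in essential genes, for example, remain detectable at first, probably thanks to spare enzyme capacity, and disappear with further growth.

Second instars are the temporary survivors here. The laboratory could adopt a line with weak enzymes, then fault its formulations for failing to cure it.

It should choose the second design. Cholesterol or 7-dehydrocholesterol can give most larvae with a broadly impaired pathway one molt, probably through residual activity, so even a highly significant gain is undiagnostic. Record the furthest stage and compare each precursor's third-instar yield with ecdysone's. A sudden increase between compounds indicates a limiting reaction, and a graded increase suggests widespread impairment. Follow the cholesterol vials onward, and select a line only if it completes essentially normal development.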